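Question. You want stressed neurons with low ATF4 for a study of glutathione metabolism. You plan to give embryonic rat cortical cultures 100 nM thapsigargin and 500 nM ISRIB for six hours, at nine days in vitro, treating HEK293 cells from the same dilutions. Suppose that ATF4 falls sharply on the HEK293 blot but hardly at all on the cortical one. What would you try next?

Model answer. Degraded drug would be the usual suspect, but the same dilution works in the HEK293 cells.

The approach treats a drug that opposes a pathway as an off switch for all its products. How much of each product is lost can depend on both the cell and the step inhibited. Where one output escapes, repeating the treatment may achieve less than intervening elsewhere.

ATF4 can escape ISRIB in this way in cortical neurons, even while general translation partly recovers. Why is unknown, and since laboratories report mixed results, the explanation needs testing here. Otherwise, cultures could be wasted on fresh batches of drug, or neuronal ATF4 wrongly declared impossible to suppress.

I would next inhibit PERK, since the two treatments are not interchangeable in neurons. I would compare vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with 2 µM GSK2606414, quantifying nuclear ATF4 in MAP2-positive cells. I would also measure neuronal translation at five hours, using a 30-minute pulse of 50 µM homopropargylglycine in methionine-free medium and a cycloheximide control. Both drugs should restore some synthesis, but only the PERK inhibitor should strongly lower ATF4. If so, I would use it for the low-ATF4 condition.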